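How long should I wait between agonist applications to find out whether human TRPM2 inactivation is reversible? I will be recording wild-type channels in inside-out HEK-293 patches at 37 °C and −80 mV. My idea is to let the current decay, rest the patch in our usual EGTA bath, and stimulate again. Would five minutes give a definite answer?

Five minutes in EGTA will leave the channels inactivated without settling your question. Try 10 mM CDTA with no agonists or Mg²⁺, which can bring back part of the current. That has been glimpsed in an example trace but not quantified, so check it yourself.

Give separate inactivated patches equally long, Mg²⁺-free washes in EGTA, CDTA loaded to about 1 nM free Ca²⁺, or plain CDTA. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout, and retest with a 1–2 s agonist pulse. Don't treat returning channels as normal, since they seem to inactivate much faster.

Why would the chelator matter? Most likely, the inactivated channel grips Ca²⁺ too tightly to release it at the roughly 1 nM left by 1 mM EGTA, whereas CDTA reaches an estimated low picomolar level. CDTA might instead be removing Zn²⁺ or Mg²⁺.

If Mg²⁺-free EGTA works, stay with it. If loaded CDTA works and EGTA fails, suspect another CDTA effect. If only plain CDTA works, keep it and provisionally assume trapped Ca²⁺.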